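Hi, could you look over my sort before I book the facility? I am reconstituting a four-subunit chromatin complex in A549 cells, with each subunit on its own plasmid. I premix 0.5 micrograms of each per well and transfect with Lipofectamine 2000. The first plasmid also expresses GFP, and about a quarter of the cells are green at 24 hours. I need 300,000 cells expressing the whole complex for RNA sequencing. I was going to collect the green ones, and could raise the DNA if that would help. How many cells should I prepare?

A GFP-only sort would label a mixed population as having the whole complex, and could blur its transcriptional effect. Lipofected cells can hold thousands of plasmid copies without expressing every construct. With four plasmids, expect only about a third of expressing cells to show them all, which implies that very roughly half of your green cells are incomplete. I would proceed as follows.

1. Give each plasmid its own bright, distinguishable reporter, leaving a channel for a viability dye. This is the essential change. If you lack channels, combine subunits onto fewer plasmids and label each of those.
2. Prepare four single-plasmid transfections for compensation or unmixing, plus unstained cells and a viability dye control.
3. Prepare four transfections that each omit one plasmid. Use each to set the threshold for its missing color.
4. Pilot your fixed total of 2 micrograms against a full single-transfection dose of every plasmid. Compare all-positive yield, geometric mean intensity and toxicity. Expect each reporter to be dimmer than when transfected alone, and expect extra DNA to harm cells without restoring brightness or co-expression.
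5. Gate on live singlets above all four thresholds. Record the any-positive and all-positive fractions separately.
6. Size the sort by dividing your target by the all-positive fraction and the expected recovery. If the pilot gave 10% and you allowed for losing half, you would need 300,000/(0.10 × 0.5), or 6 million live single cells per sample.
7. Collect the four-color cells and rerun an aliquot for purity. Keep partial and negative populations too, and compare a known target transcript across all three. Skip whole-cell plasmid qPCR, which cannot confirm co-expression.

My rough proportions rest on limited evidence from unoptimized conditions. Better transfection may raise them, and dim reporters can hide complete cells, so base the booking on your pilot.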